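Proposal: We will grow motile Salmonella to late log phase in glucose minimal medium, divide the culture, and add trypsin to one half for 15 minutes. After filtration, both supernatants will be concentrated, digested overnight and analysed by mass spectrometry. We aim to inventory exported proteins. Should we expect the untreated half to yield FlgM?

Review: Broth peptides often swamp such samples, but this medium contains none.

The design does recall comparisons in which treating live cells changes how much background is released or recovered. With washed cells held briefly in PBS, FlgM can appear only with trypsin, for unknown reasons, and so pass for a surface protein.

That pattern requires a control with almost no exported protein to detect. Here the cells stay in the medium into which they have secreted for hours, and that medium is then concentrated.

The ordinary expectation therefore holds: the untreated half should contain FlgM and other exported proteins. Proceed as written, concentrate and digest both halves alike, and read FlgM in the untreated supernatant as normal secretion.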